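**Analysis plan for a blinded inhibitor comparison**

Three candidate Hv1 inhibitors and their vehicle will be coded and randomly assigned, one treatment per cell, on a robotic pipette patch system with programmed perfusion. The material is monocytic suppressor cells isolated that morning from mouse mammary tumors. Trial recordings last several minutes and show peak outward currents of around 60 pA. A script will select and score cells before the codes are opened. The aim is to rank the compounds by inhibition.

**Eligibility.** The script will not test reversal potential or demand large currents at moderate voltages. Leftover leak shifts the reversal of very small tails toward zero, so such rules would throw away authentic recordings in every arm. A cell will qualify if leak and baseline are stable, outward current is clearly larger than subtraction error, and its pH response is reversible. These are reasoned criteria, whose limits we will fix beforehand from pilot noise and drift.

**Acquisition.** Solutions will contain impermeant ions and strong buffer, with internal pH 6.2 and external pH 7.4. The robot will hold at −80 mV and deliver a two-second ramp, −60 to +150 mV, once every 10–15 seconds. This limits time at the strong depolarizations these cells seem to tolerate badly.

**Correction.** For each sweep separately, we will fit I = aV + b over −60 to −30 mV, verify that this range is linear and subthreshold, and compute I − (aV + b) throughout. Otherwise, a 2 GΩ seal would add some 70 pA to the readout. Amplitude will be the mean of two or three stable sweeps near +145 mV.

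**Identity.** Before treatment, the bath will cycle through pH 6.4, 6.2 and 5.7 and back to 7.4. Current should fall and recover, with threshold moving up from about −15 mV by roughly 40 mV per unit. Step families will serve only to quantify thresholds. Because it washes out slowly, 200 µM ClGBI will close each recording. About 75% block in vehicle cells will be corroborating evidence.

**Outcome.** We will rank compounds by I(drug)/I(baseline) at plateau, compared with vehicle at matching times.

**Limitations.** Reversal and drug effects on internal pH will be examined in granulocytic cells from the same tumors, giving indirect support. Ramps do not reach steady state, so we will use steps and tails in sturdier cells to distinguish block from altered gating. The expected values rest on a single tumor model and will be checked in the pilot.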